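Reagents that make a living process easier to detect may also change it. Bafilomycin blocks the disposal stage of autophagy, the cell's recycling system, so that turnover can be measured. It also raises an initiation signal in fed cells, probably through oxidative stress, spoiling them as a resting control.

Similarly, a proteasome inhibitor preserves the short-lived enzyme HMG CoA reductase so that its partners can be captured. More enzyme is recovered, but less of one real partner, for reasons unproven. In each case, a stronger signal comes from an altered cell.

**Exercise**

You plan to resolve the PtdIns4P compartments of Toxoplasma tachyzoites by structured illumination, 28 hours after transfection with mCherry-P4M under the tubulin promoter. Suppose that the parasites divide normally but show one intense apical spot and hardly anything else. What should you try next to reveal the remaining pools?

**Solution**

P4M, like both inhibitors, acts on the cell throughout the preparation, so adding more could deepen the distortion. At this expression it often creates the spot, a cluster of undersized vesicles with dense granule cargo, probably by sequestering the lipid. Normal division is no reassurance, and calling the spot Golgi would misplace the native pool.

The inhibitors can simply be omitted, but lipid imaging needs some probe, so reduce its grip or its amount. Try GOLPH3, or examine dim P4M cells. Stain the granule protein GRA3, bin cells by total fluorescence, and accept only bins indistinguishable from probe-free parasites. In those, look for a stack beside the nucleus and small apical puncta.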